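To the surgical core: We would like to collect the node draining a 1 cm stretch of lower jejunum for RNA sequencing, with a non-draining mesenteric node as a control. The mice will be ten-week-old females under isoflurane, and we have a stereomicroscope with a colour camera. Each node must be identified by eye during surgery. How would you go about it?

Reply: You will need something visible to travel from one small source to its destination, and that asks two things of it. It must move readily into the outflow, yet stay put otherwise. Too much movement recruits neighbouring routes, and too little reveals none.

Here the source is your jejunal segment, and either failure could mislabel your samples. Evans blue and Chicago blue at 2% spread along the gut and nodes, so you could sequence a bystander as a draining node. India ink and graphite stay local without visibly draining, so a true draining node could become your control.

Use black Chinese calligraphy ink, which remains compact and reaches the node within seconds. The AMI brand works. Please don't let purchasing substitute India ink because both contain carbon. Their difference is known from observation, and its cause is untested.

Try your bottle undiluted in the ileum first, accepting it if the deposit stays tight and a lymphatic and node darken within a minute. For each experimental mouse, expose the nodes and start the camera. Slide a 29G needle in horizontally, bevel up, and inject 10 µl to raise a subserosal pocket. Photograph at one minute. Expect the third and fourth small-intestinal nodes, counting from the proximal end, and collect them separately.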